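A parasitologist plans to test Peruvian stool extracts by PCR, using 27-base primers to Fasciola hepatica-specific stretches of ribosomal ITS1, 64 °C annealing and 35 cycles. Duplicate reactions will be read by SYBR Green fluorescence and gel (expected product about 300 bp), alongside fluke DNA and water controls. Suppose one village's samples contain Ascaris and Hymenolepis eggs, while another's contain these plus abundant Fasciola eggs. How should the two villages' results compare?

Both villages' extracts will contain ribosomal DNA from other worms, so the comparison depends on whether the primers could amplify it. That would be a real possibility with primers in the conserved 18S, 5.8S or 28S genes. ITS1, however, is a spacer that diverges rapidly, and these primers target stretches specific to Fasciola hepatica. Ascaris is a nematode and Hymenolepis is a tapeworm, both very distant from this fluke. To give a false positive, their DNA would have to bind two 27-base primers at a stringent 64 °C, facing each other, and yield a product of about the right size. That is very unlikely, and the gel will distinguish any late fluorescence from primer dimers.

Abundant Fasciola eggs, meanwhile, supply many copies of the ribosomal repeat, ample for detection within 35 cycles.

The village with only Ascaris and Hymenolepis should therefore test negative, like the water control. Samples from the village with Fasciola eggs should test positive in both duplicates, with rising SYBR Green fluorescence and a band of about 300 bp matching the fluke DNA control.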